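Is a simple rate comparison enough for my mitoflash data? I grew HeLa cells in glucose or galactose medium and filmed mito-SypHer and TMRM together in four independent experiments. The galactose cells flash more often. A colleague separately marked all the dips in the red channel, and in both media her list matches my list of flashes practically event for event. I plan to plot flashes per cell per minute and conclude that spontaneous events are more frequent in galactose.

Yes, that is enough. Flash counts mislead when mitochondria depolarize without the pH response that makes a flash, as can happen after OPA1 knockout. You then need the TMRM event rate and the share that flash to see what changed. Your colleague's independent list shows that essentially every dip flashes in both media, so your count tracks depolarizations.

Divide flashes by minutes for each cell, compare media across the four experiments, and mention the agreement. Other groups report mixed results, so recheck that match whenever you add a condition.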